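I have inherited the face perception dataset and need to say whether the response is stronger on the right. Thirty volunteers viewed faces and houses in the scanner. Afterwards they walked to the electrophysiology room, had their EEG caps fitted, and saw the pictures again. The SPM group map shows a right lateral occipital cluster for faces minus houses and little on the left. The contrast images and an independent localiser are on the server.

Does the EEG give me any reason to distrust the quiet left side? It would if the volunteers had been wired up inside the magnet. Caps and cables can then lower local image intensity until SPM treats real cortex as background, and I would have to find and restore the lost coverage before reading the map. Here the caps went on after the scans were finished. There was no EEG hardware to darken anything, so I have no reason to rescale the volumes or alter the masking threshold.

I will do the ordinary asymmetry analysis, with my normal registration and motion checks. The localiser lets me define comparable occipital face regions on both sides without selecting on the result I am testing. For each volunteer, I will average faces minus houses within each region and subtract left from right. A one-sample t-test on those differences answers the question more directly than the thresholded picture can. If the confidence interval lies above zero, I will report a stronger right response. If it spans zero, I will say that an asymmetry was not established.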